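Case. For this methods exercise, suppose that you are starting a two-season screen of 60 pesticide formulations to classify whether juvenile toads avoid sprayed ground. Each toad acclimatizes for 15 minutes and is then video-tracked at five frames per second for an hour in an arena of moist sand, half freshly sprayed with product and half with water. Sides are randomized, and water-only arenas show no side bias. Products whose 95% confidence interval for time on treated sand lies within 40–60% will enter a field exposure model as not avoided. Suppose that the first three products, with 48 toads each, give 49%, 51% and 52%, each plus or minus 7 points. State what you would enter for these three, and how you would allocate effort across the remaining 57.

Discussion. Your three intervals are 42–56%, 44–58% and 45–59%, so all meet the rule. For those numbers to mean indifference, though, a toad must sample both sides, sense the product, and act on it within the hour.

Could the toads simply be sitting still? Individual scores would then be near zero or 100%, giving an interval of about plus or minus 14 points. Yours implies a standard deviation near 24 points, so wholesale immobility does not fit. Side bias is covered by randomization and the water arenas. Intoxication could slow toads on treated sand and offset avoidance, but nearly exact cancellation for three products seems unlikely.

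The timing is harder to dismiss. From general amphibian biology, a recently handled toad in a bare arena may spend a long while following walls and trying to escape before choosing somewhere to rest. Toads also assess ground largely through their belly skin, so discrimination may require settled contact. After only 15 minutes of acclimatization, your hour could mostly record escape behaviour, which would give 50% for any product. The water arenas would look identical, and nothing yet shows that this assay can return another answer. More toads would only tighten the interval around the same misleading value.

These products may truly not be avoided, and I cannot tell from three results. I am fairly sure, however, that the risk is too large to carry through two seasons, because the field model concerns where animals stay over many hours.

I would enter all three as unresolved, noting no avoidance in the first hour. Before starting the other 57, I would retest them for a full day and night, alongside a substrate expected to repel toads, such as suitably salted sand, and examine occupancy hour by hour. A much lower frame rate and parallel arenas would keep this affordable. If the repellent works and the products' first hour matches their later behaviour, screen the rest as planned. If preferences emerge late, use the longer recording, even if fewer products get finished.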